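An inhibitor experiment measures everything that the inhibitor does, although we usually name the result after one target.

Adding catalase to honey, for instance, is meant to reveal how much bacterial inhibition comes from peroxide. But the enzyme can also blunt methylglyoxal, a separate antibacterial compound, perhaps by binding it. Peroxide then receives credit for some of its neighbour's work.

Aminooxyacetate is meant to stop an enzyme that makes hydrogen sulfide, yet treated bacteria can give off more. It probably also disables sulfide-consuming enzymes that use the same cofactor. Here the neighbour opposes the outcome, so the expected effect is reversed.

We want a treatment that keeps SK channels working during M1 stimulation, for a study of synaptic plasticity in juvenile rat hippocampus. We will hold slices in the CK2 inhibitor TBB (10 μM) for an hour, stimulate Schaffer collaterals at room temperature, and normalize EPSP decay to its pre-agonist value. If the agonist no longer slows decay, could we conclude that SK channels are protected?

Again a composite outcome is standing in for one component, so any second action will be misassigned.

- **The blocker:** TBB matches catalase and aminooxyacetate.
- **The outcome:** EPSP decay matches bacterial growth and net gas release.
- **The neighbour:** an SK-independent process, possibly involving NMDA receptors, matches methylglyoxal and sulfide consumption.

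The match is imperfect, because here the neighbour may use up the room for a response, which subtraction can't restore. You could build the plasticity study on channels that were never protected.

CK2 inhibitors can prolong EPSPs by themselves, even with SK blocked, and normalizing conceals it. The agonist can thus appear inactive in TBB while removing about half the SK current. This isn't found everywhere, so check raw time constants and try TBB after apamin. To establish protection, measure voltage-clamped tail current before agonist, during it and in 100 nM apamin. Subtract the apamin value from the other two, and adopt TBB only if the surviving fraction is clearly nearer 1 than in vehicle.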